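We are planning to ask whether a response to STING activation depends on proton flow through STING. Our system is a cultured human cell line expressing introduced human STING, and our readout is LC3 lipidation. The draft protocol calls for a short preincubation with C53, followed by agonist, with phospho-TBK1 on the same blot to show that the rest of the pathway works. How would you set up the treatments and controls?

Drop the preincubation and give the agonist a head start. In fibroblasts and U2OS cells, C53 supplied with agonist leaves STING in puncta and prevents its arrival at the Golgi. C53 alone makes similar puncta. Since LC3 puncta mostly form on vesicles that STING occupies after the Golgi, the transport failure could erase lipidation by itself. Your phospho-TBK1 control can stay positive throughout, probably because C53 clusters and activates STING.

The transport effect varies from one laboratory to another, so test it in your line at your working concentration.

First, image STING with Golgin97 or GM130 during two hours of agonist treatment. Choose a time when STING has reached the Golgi but lipidation has yet to develop. In U2OS cells, that is 30 minutes after 1 µM cGAMP or 60 minutes after 1 µM diABZI. Addition at two hours does not undo lipidation.

Next, compare each compound alone, simultaneous addition and delayed addition, repeating the imaging and blotting at two hours. Base your channel argument only on a condition in which STING passes through the Golgi and lipidation still fails.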